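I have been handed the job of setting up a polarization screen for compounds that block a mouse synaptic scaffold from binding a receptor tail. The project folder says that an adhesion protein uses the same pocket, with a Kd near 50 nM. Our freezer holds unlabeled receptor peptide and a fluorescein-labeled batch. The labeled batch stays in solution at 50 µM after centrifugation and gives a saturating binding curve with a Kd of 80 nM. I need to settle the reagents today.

My first question is whether the receptor peptide makes a good tracer. I would label a competing partner instead if the dye made mine insoluble, or if binding were so weak that I needed enough protein to blunt the inhibitors. Neither applies. The labeled batch dissolves far above working concentration and binds at 80 nM. The adhesion protein's slightly better affinity would gain me almost nothing, so I will use the labeled receptor peptide, which also reports directly on the interaction I care about.

Total protein should be Kd × f/(1 − f) + f × L, where f is the fraction bound and L is total tracer. With 20 nM tracer half bound, that comes to 90 nM scaffold.

I will titrate the unlabeled receptor peptide to about 2 µM and look for a sigmoidal fall toward free-tracer polarization. That will be my positive control. Then I will recheck the conditions in plates with DMSO, run the screen, fit hit curves to the competitive equilibrium, and confirm the hits by pull-down.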